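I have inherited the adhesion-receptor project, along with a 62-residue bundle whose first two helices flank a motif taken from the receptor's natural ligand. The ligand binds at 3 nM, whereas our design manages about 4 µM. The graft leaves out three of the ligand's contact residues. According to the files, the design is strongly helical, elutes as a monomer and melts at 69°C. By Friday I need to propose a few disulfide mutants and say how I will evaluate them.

First I need a fair target, and 3 nM isn't one when three contacts are missing. I'll mutate those in the ligand and measure what remains. If that also lands around 4 µM, I should expect little from crosslinking. If it is much tighter, geometry may be costing us.

My instinct is to pin the motif and ignore the rest, because 69°C sounds solid. But that only tells me it's folded. What matters is f, the share of molecules ready to bind, in KD(apparent) = KD(intrinsic) / f. None of these files measures it. With the helices slightly askew, f could be a few percent. And since helices act like rods, closing their far ends could correct the motif from a distance. That could be worth more than tenfold, and could beat anything I put next to the motif.

So I'll search all 62 positions for pairs between helices, with Cβ spacing of about 3.5–4.5 Å and χ3 around ±90°, keeping my hands off the contacts and whatever holds the motif in shape. My first pick will be scaffold-only, from the start of helix one to the end of helix two. My second will be near the graft junctions, and my third will attach the motif to helix three. There isn't enough evidence to call the distant one the favorite, but there is enough to give it a slot.

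All three go on the instrument with the parent, as does any later mutant made for stability. I'll range from 5 nM to 50 µM, then give each a twofold series bracketing its own KD, with long dissociation phases.

If one jumps dramatically, I'll rule out a disulfide-linked dimer and then take it seriously. KD and off-rate will decide, whatever the melts say. Finally, I'll compare the winner with my weakened ligand and try to crystallize it with the receptor.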